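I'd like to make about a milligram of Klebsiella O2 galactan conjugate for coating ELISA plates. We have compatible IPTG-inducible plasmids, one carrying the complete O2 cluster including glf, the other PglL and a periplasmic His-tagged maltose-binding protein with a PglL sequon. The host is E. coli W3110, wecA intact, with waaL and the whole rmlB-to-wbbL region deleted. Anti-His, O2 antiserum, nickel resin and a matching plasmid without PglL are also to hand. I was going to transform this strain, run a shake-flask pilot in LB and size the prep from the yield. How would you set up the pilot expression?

The rmlB-to-wbbL deletion removes the host's glf and its O-antigen flippase, so the first question is whether the incoming cluster replaces what matters. It brings its own glf for UDP-galactofuranose, and a complete O2 cluster exports its polymer through Wzm and Wzt, making Wzx unnecessary. The galactan needs no rhamnose. W3110 can make UDP-galactose through GalU and GalE, so LB needs no sugar supplement.

Is a chain built this way an acceptable donor? Intact WecA supplies the GlcNAc primer on undecaprenyl pyrophosphate, and the exported chain reaches the periplasmic face still on that lipid. PglL tolerates a wide range of such glycans, and deleting waaL removes competition from the ligase. Nothing in the strain calls for rebuilding.

Will all the His-tagged product be the same? Probably not, since nickel resin will recover unmodified carrier along with conjugates of varying chain length. Some host glycan, such as enterobacterial common antigen, might also be transferred. The reagents already available resolve this: anti-His shows how much carrier has shifted, and O2 antiserum identifies the glycan. Lipid-linked galactan can react in crude lysates, but should largely wash away during purification. Residual unmodified carrier is usually tolerable for plate coating, although it should not count towards the milligram.

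Go ahead with the transformation, and grow 50 to 100 mL in LB with both antibiotics, alongside the matching strain lacking PglL. Shake at 37°C to an OD600 of about 0.6, shift to 28 to 30°C, add 0.5 mM IPTG and harvest after overnight expression. Purify on nickel from an EDTA-free extract, then blot both eluates with the two antibodies, looking for a PglL-dependent, O2-reactive ladder or smear above the carrier.

When that appears, estimate the conjugate from the protein recovered and the fraction shifted, and scale the volume to give about two milligrams, allowing for losses. Only if the shifted material is absent or impractically scarce would I spend time varying the induction.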